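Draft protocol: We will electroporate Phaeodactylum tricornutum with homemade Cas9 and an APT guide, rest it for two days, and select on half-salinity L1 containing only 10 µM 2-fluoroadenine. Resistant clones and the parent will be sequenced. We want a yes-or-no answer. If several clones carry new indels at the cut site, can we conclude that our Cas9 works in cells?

Comments: Spontaneous resistance is the natural worry, but new indels at the cut site answer it.

Selection media can under-recover fresh mutants, which misleads whenever a conclusion depends on their number. These plates probably will: 5 µg/ml adenine substantially improves APT knockout recovery while preserving selection, despite harming wild type. Why is unknown.

Your conclusion, however, rests on the edits you find. Losing other knockouts cannot create or erase those, so the supposed result would establish activity. The draft can therefore give a valid yes, but empty plates would not mean no, and would call for a repeat with adenine.

1. Plate after the two-day rest.
2. Allow at least two weeks, then restreak.
3. Sequence both alleles against the parent.
4. Report the Cas9 as active if targeted indels are confirmed.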